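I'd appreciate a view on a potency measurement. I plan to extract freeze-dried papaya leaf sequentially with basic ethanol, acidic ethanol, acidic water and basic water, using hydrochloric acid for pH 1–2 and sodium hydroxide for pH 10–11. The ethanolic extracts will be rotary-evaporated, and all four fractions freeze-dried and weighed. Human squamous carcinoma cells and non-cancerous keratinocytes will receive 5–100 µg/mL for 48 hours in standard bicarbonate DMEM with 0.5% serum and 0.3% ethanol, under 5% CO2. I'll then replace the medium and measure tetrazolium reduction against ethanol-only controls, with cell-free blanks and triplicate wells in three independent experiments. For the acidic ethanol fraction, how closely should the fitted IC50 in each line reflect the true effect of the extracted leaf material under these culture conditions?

The fraction starts at pH 1–2 and is not neutralized, which raises the question of whether leftover acid could lower the medium's pH and harm one line more than the other. The amounts rule that out. Most free hydrochloric acid leaves during rotary evaporation and freeze-drying, although some remains as hydrochloride salts. Even if the entire 100 µg/mL top dose were HCl, it would add only about 2.7 mM acid to medium containing about 44 mM bicarbonate. Once equilibrated with 5% CO2, that would lower the pH by roughly 0.03 units, and the real shift will be smaller. This is far too little to kill either line or create apparent selectivity.

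The fitted IC50 should therefore reflect the effect of the extracted material closely in both lines, within ordinary experimental variation. The ethanol controls account for the solvent, while replacing the medium and subtracting cell-free blanks deal with leaf pigments and direct reduction of the dye.

Fit each independent experiment separately and report the geometric mean IC50 with its confidence interval, as µg/mL of dried fraction that halves tetrazolium reduction after 48 hours in 0.5% serum. If a curve never reaches 50% inhibition, report it as above 100 µg/mL. A reproducibly lower value in the carcinoma cells would mean that they really are more sensitive to this fraction under these conditions.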